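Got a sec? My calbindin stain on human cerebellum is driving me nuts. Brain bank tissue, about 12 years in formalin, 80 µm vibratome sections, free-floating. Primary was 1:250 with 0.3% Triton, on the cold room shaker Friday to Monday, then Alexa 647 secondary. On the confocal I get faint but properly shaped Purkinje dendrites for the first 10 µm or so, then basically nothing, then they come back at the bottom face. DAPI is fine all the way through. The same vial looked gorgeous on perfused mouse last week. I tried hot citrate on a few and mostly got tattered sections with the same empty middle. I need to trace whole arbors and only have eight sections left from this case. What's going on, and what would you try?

This is most likely poor antibody penetration through heavily crosslinked tissue. DAPI is small enough to get through regardless.

Try replenishing the primary, since one dose may run out before reaching the middle: three 72 hour rounds, each fresh at 1:250, shaking at 4°C, without retrieval. Wash, then give two fresh two hour rounds of secondary at room temperature. Before staining, reduce autofluorescence with 18 to 24 hours of UV in PBS.

This may not suffice in cerebellum, so quarter one section and compare two versus three rounds, checking depth in XZ views. If the middle stays empty, try gentler retrieval, since boiling shreds sections: Tris-EDTA, pH 9, at 60°C overnight, flat in mesh inserts and cooled before handling. Permeabilize overnight in 1% Triton, then give replenished primary a week and secondary three days, both at room temperature with 0.3% Triton and 0.02% azide. A Fab fragment secondary penetrates better. Graded methanol or CUBIC delipidation are further fallbacks.

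Save sections cut perpendicular to the folia for tracing, since they hold the fullest arbors.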